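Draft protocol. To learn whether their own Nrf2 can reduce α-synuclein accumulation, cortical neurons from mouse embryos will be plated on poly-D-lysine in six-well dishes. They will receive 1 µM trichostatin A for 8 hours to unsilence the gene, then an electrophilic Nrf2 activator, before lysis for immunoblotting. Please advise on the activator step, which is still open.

Comments. The missing reagent is reactive, and could influence your endpoint by a route other than its target. Where the two routes oppose each other, a real benefit can be hidden.

Here the customary choice, tBHQ at 10 µM, can turn on Nrf2 targets without reducing α-synuclein, possibly because its oxidative stress promotes aggregation. You would record a false negative for Nrf2. Nanomolar CDDO-TFEA does reduce the protein after unsilencing, but it too is an electrophile, so verify its window:

1. Treat separate astrocyte and astrocyte-free neuronal cultures for 8 hours with CDDO-TFEA (5, 50, 250 nM) or tBHQ (1, 10, 50 µM).
2. Pair doses that activate Nrf2 equally, using Srxn1 qPCR in the astrocytes.
3. Within pairs, compare neuronal stress by Jun expression, and survival at 24–48 hours.
4. Take an effective dose with neither harm, probably 250 nM CDDO-TFEA, and apply it for 24 hours after trichostatin A.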